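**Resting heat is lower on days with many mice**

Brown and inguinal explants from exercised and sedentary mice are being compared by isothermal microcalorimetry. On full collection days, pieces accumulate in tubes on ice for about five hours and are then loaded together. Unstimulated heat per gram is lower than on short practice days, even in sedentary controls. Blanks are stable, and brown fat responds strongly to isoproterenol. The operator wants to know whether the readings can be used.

**Likely cause.** Chilling during the wait has depressed basal output. Both depots are affected, and equilibration in the instrument does not reliably reverse the loss. Switching to BIOPS will not help, since brown fat iced in that buffer gives only around half its fresh baseline.

The isoproterenol response does not clear the samples. Chilled brown fat retains its absolute stimulated output, so a lower baseline can make a roughly twofold response look threefold. Treat the existing basal values and fold changes as unreliable.

**Remedy.** Repeat the collection without cooling.

1. Bring high-glucose DMEM with HEPES, stabilized glutamine and 1% bovine serum albumin to 37 °C before the first dissection.
2. Prepare explants of about 4–22 mg from brown fat and 40–175 mg from a fixed region of the inguinal pad. Spread exercised and sedentary animals evenly through the session.
3. Submerge the explants without delay and maintain 37 °C until loading. Do not exceed six hours.
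4. Weigh each explant and place it in assay DMEM. For a 200 µL total, medium in µL equals 200 minus tissue mass in mg. Equal fills give comparable oxygen availability.
5. Add any agonist last, seal, and let the vials equilibrate for about 45 minutes.
6. Correct for medium-only blanks and calculate heat per gram over an identical period for all vials, before any cumulative trace plateaus.

**Confirming the fix.** In one run, include tissue from the first harvest and matching tissue taken immediately before loading. For each depot, divide held by fresh basal heat per gram. Expect a value near one, and use its confidence interval to judge how much loss you can exclude.

**Cautions.** Warm holding has only modest evidence behind it, so slight rundown is possible. Room temperature and longer waits have not been validated. Split collections that would run past six hours.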